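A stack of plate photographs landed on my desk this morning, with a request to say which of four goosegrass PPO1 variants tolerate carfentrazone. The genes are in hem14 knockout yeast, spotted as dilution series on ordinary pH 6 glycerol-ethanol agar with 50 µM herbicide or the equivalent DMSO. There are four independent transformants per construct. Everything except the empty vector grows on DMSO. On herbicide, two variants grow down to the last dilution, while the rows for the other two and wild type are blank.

Is there any reason to redo these before scoring? Growth misleads when the dose is too low or the pH is wrong for the compound, so that yeast with a sensitive enzyme survives too. That is why these plates can need hundreds of times the enzyme IC50 and a different pH for each herbicide. Here, though, the wild-type row is blank on carfentrazone and healthy on solvent. The compound is plainly working at this dose and pH, and it is the only one I was asked about. New media would add nothing to that answer.

I'll score the photographs in the normal way. For each transformant, I'll record the last dilution that grows with herbicide relative to its DMSO plate, then check that the four replicates agree. The empty vector confirms that growth depends on the introduced PPO. I'll report the two growing variants as less sensitive than wild type in yeast, and the other two as showing no resistance at this dose. I won't attach a field resistance level to either pair.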